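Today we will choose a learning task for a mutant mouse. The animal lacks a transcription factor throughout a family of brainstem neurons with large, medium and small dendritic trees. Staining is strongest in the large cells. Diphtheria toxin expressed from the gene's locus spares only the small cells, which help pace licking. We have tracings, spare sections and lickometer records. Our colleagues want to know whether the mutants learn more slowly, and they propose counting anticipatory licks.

That count measures learning only if the mutants lick normally. Why would we believe they do? All we know is that the small cells survived. Killing has a threshold, and a weakly active locus may stay below it while making enough factor to shape a neuron.

So first label the small cells from their projection target in controls, and measure the transcript by fluorescent in situ hybridization. Take each cell's mean intensity minus background, with knockout sections as your specificity check.

Suppose there is signal, and tree size follows expression across the family. You should then expect deletion to shrink all three types. Being smallest already does not protect a cell from getting smaller. Check the tracings in matched regions.

You should also expect licking that persists but is less reliable. Compare rates and interval variability during free drinking. If these differ, choose another response, or you may report a motor deficit as slow learning. This reasoning comes from limited work on one retinal factor, so let your own records establish the size.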